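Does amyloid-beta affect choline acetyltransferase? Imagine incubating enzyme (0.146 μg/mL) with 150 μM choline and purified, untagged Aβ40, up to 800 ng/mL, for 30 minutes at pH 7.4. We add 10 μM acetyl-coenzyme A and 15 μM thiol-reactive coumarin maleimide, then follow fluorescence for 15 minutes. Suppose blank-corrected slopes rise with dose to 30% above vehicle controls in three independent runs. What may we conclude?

The amounts set useful limits. The enzyme is roughly 2 nM, the highest Aβ40 dose is about 0.18 μM, and the reaction can release up to 10 μM coenzyme A. Dye exceeds that maximum, and choline is in fifteenfold excess. Any depletion of acetyl-coenzyme A would flatten the faster traces first, understating an increase.

Could the peptide supply the extra signal? Untagged Aβ40 has no cysteine, and its single tyrosine does not absorb appreciably at the coumarin excitation wavelength near 390 nm. Its amines react only slowly with maleimide at pH 7.4. If controls release roughly 1 to 3 μM product, the extra 30% represents 0.3 to 0.9 μM, more than even complete single labelling of the peptide could provide. Constant fluorescence would change the intercept without changing the slope, and so little peptide is unlikely to hydrolyse much substrate or brighten a large excess of product. Direct signal generation is therefore a poor explanation.

The remaining question is how the enzyme comes to work faster. A 100 μL well holds only about 15 ng of enzyme and up to 80 ng of peptide. On bare plastic without detergent or carrier, the peptide could preserve enough enzyme from adsorption to give a 30% gain, whereas in a detergent-containing buffer this would be unlikely. The buffer additives are not specified, so this limits the mechanistic claim, although the additional product would be real in either case.

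The supported conclusion is that Aβ40 increases measured choline acetyltransferase activity in a dose-dependent manner, by about 30% under these in vitro conditions. Calling this specific activation would additionally require that it persist with detergent or carrier present and not be reproduced by scrambled peptide. The data do not establish a binding site, a change in substrate affinity or an effect in the brain.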